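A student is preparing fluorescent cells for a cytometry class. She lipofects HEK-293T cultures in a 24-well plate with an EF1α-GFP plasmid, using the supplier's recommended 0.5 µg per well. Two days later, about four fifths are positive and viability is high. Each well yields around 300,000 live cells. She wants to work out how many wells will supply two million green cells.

A cell scores positive when it takes up plasmid and then expresses it, so positive fraction = P(uptake) × P(expression given uptake). In strong DNA sensors such as PC-3, excess plasmid probably depresses the second term, which justifies titrating DNA far downward at fixed lipid.

These cells, however, are HEK-293T, which barely express cGAS, STING or IFI16. There is little such suppression to relieve, so the recommended dose stands.

Each well supplies 300,000 × 0.8 = 240,000 green cells. Dividing two million by that gives 8.3, so she should transfect nine wells.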